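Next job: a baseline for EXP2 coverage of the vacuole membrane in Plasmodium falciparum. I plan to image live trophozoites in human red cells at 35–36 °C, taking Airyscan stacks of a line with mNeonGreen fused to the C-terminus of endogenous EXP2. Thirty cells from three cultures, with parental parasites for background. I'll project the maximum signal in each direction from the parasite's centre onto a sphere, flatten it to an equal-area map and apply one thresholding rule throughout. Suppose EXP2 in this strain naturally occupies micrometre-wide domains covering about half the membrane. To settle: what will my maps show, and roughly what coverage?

Airyscan resolves roughly 150 nm laterally and 400 nm axially, so micrometre-wide domains will be distinguishable, with softer edges at the top and bottom of the cell. The radial maximum picks out the bright vacuole rim, and the equal-area map makes pixel fraction a fair estimate of surface fraction for a roughly round parasite.

Could the tag create the patches? It would have to drive self-association or disrupt targeting. However, mNeonGreen is monomeric, and expression from the endogenous locus avoids overloading the membrane. EXP2 is also essential for protein export and nutrient passage, and every copy here is tagged, so a line that grows normally is good evidence of functional protein in the right membrane. Redistribution on a micrometre scale is unlikely.

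The maps should show bright, irregular patches about a micrometre wide, separated by dim regions, with **coverage near 50%**. As a rough estimate, blur and threshold choice could put the mean between 40 and 60%, with individual cells scattering further. Record the thresholding rule and the three culture means as the baseline.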